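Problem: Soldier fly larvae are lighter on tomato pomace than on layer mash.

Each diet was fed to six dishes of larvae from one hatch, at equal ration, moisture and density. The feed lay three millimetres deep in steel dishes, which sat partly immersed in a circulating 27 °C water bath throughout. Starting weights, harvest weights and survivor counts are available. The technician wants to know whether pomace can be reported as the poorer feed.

Moist, unsterilised feed warms itself when its bulk traps the heat of microbes and larvae. In deep crates, diets can peak on different days and still read alike at harvest, so interpreting their weights requires core temperatures from the whole run.

These dishes held only three millimetres of feed against steel in circulating water. Heat escaped too readily to build up, keeping both diets close to the bath temperature. The ordinary comparison is therefore appropriate.

1. Calculate mean larval weight and percentage survival for each dish.
2. Express each dish's growth in percent per day as 100 × ln(harvest weight / starting weight) / days elapsed.
3. Compare diets with Welch's t-test, using six dishes per group, and give the difference with its 95% confidence interval.
4. Present survival alongside growth, since deaths change the food available per larva.

If the interval supports slower growth on pomace, report it as the poorer feed at this ration. No repeat with extra cooling is needed. Identifying the limiting nutrient would take further work.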